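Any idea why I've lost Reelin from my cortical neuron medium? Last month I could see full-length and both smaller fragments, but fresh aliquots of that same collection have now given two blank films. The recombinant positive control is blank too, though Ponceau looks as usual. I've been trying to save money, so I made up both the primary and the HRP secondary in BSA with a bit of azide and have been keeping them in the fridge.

The azide in your secondary is the likeliest culprit, because it inhibits HRP. A blank recombinant control with normal Ponceau staining points to failed detection, so the Reelin in your medium is probably fine.

Make fresh secondary from the original stock in azide-free TBST with milk or BSA, at the dilution that worked last month. You can probably rescue both membranes without stripping. Rewet them in methanol if they are PVDF and have dried, wash three times for 10 minutes, reblock, and incubate with the new secondary for an hour before washing and developing.

For a quick confirmation, add a few microlitres of the old and fresh secondary dilutions to separate drops of ECL and expose them to film.

- If only the fresh secondary glows, the stored one is the problem and should be discarded.
- If neither glows, try fresh ECL, then a borrowed HRP conjugate. If those fail too, check the film and developer, or use an imager.
- If the fresh secondary glows but the reprobed blot stays blank, the stored primary may have deteriorated. Make a new dilution and incubate overnight at 4°C.

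Only if the recombinant control returns and the medium stays blank would I suspect the samples. In that case, compare them with a fresh collection, and store future medium in single-use aliquots at minus 80°C. If the fragments return without the full-length band, look at transfer, since Ponceau can look normal even when a protein of around 400 kDa has stayed in the gel.

You can still save money by keeping the primary in BSA with 0.02% azide in the fridge. It will often last for weeks and several uses, provided you wash the membrane well before adding secondary. Make the secondary fresh each time, since at 1:5,000 it takes only 2 µL per 10 mL.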